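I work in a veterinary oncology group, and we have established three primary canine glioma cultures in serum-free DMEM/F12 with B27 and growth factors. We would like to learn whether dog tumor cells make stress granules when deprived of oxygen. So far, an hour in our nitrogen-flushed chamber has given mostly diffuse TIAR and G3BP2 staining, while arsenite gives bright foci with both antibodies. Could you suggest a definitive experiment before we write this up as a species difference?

Calling this a species difference could credit the dog cells with an effect of their medium. DMEM/F12 contains about 0.5 mM sodium pyruvate, which can prevent hypoxic granule formation. Arsenite validates your antibodies, but it does not establish that the medium allows a response to hypoxia. Neither degassing nor antioxidant-free B27 removes pyruvate. The evidence is slim and comes from human glioblastoma, so test the effect in each of your cultures.

1. Grow the cells normally on coverslips. About an hour before hypoxia, rinse one set into high-glucose DMEM with glutamine and no sodium pyruvate, keeping it serum-free. This is the essential change.
2. At the same time, move a second set into that DMEM with 1 mM pyruvate restored, and keep a third in growth medium. Prepare identically handled normoxic partners for all three.
3. Immediately before gassing, withdraw half the medium to reduce the reservoir of dissolved oxygen.
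4. Flush for ten minutes to get below 1% oxygen, ideally using nitrogen with 5% CO2 to hold the pH. Begin with one hour in total. If the response is weak, try two hours, reflushing halfway.
5. Fix as soon as the chamber opens, since 15–30 minutes of reoxygenation can erase the granules.
6. Count cytoplasmic foci containing both TIAR and G3BP2 over about ten fields and at least 100 cells per condition, in triplicate. Report the percentage of positive cells and the granules per positive cell.

Adopt the shortest exposure that gives a clear response with negative normoxic controls. If granules appear without pyruvate and are lost with the add-back, pyruvate is suppressing them. If both DMEM groups respond equally, look to supplement withdrawal or other differences between the media. If nothing responds, your negative result is better supported, though only for these acute exposures. Report the growth-medium result with its pyruvate concentration in any case.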